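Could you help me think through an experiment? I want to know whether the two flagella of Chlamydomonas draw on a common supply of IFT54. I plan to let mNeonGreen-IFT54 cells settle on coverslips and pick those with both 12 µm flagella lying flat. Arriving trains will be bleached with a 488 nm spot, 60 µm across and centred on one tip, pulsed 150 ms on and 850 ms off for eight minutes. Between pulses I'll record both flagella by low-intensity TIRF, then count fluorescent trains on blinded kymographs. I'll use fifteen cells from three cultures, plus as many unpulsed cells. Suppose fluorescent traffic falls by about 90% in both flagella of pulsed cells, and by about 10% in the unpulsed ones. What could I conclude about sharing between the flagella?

Fluorescent IFT54 starts in the cell body, gathers at the basal bodies, rides trains to a tip and returns for possible reuse. If it is bleached only at one tip, dark protein could reach the other flagellum through a common pool. The final count, however, records only trains bright enough to detect, regardless of where their fluorescence was lost.

One possible loss is bleaching by TIRF during transit. The unpulsed cells put this, together with any general decline on the coverslip, at about 10%, far too little to explain a 90% fall.

The bleaching spot is much more serious. Its radius is 30 µm, whereas the cell body lies about 12 µm from the targeted tip, and the other tip is only about 24 µm away even when the flagella point in opposite directions. Protein in the body, at both bases and along both flagella therefore lies inside the beam for 480 pulses, totalling 72 seconds. Even with a dimmer beam edge, two entirely separate supplies would both be bleached. Light damage could also reduce real traffic.

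The result would therefore support no conclusion about sharing, because direct bleaching of the whole cell is the likeliest explanation. The spot should be reduced to roughly 2–3 µm, with its footprint checked on a fluorescent film. Control cells should receive identical pulses on nearby empty glass, equally far from the cell body. Loss of fluorescent traffic in the untargeted flagellum only when the other tip is hit would then support a common supply.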